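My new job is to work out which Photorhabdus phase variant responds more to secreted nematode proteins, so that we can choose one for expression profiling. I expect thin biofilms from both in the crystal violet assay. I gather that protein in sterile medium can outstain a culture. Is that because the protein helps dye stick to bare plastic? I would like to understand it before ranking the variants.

Before ranking anything, I must set the raw sterile readings against each variant's cultures. That means protein and buffer cultures for both variants, plus sterile medium with each addition, all at least in triplicate and processed on one plate.

The effect itself is real for TT01 with PLL lectins: sterile protein wells hold more dye than treated cultures, so subtraction gives negative biofilm. Extending that to nematode secretions is only my suspicion. I am also getting ahead of myself on the cause. Dye sticking to plastic with the protein's help is plausible, yet uninoculated medium might leave a more stainable surface all by itself.

Under either account, a reading larger than the culture's total cannot be its background. Subtracting an inflated protein blank could make an unresponsive variant look inhibited and cancel a real increase in the other, reversing my choice.

If a sterile group is clearly too high, I will report it separately and use unsubtracted protein-minus-buffer culture differences as a working measure of staining response. I will nominate a variant only if its response is reproducibly larger.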